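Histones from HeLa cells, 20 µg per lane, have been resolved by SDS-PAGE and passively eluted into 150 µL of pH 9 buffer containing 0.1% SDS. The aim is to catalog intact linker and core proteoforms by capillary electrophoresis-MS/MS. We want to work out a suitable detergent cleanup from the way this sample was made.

Acetone precipitation, the usual cleanup, can lose H1 here and create +98 Da satellites resembling proteoforms. Elution left the sample basic, and base promotes acetone condensation, the likely source of protein-reactive products. Cooling or shortening the incubation leaves both ingredients together, so neither is dependable. Acid must therefore come first, and the precipitant must retain H1. Trichloroacetic acid meets both requirements and gives a redissolvable pellet. For 25% final concentration, the volume v of 100% (w/v) stock satisfies v/(150 + v) = 0.25, giving 50 µL. Cold acetone then serves only to wash the acidified pellet.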